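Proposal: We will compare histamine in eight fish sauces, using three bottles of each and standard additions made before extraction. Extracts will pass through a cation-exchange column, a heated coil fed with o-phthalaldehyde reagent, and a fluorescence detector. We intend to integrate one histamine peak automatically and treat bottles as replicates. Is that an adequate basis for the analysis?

Review: The usual objection would be that sauce alters the calibration slope, but standard addition covers that. I also considered the reliance on a chemical derivative, since measuring a compound can change its form, as when a crystal-bound N-oxide rearranges, probably under X-rays. Histamine labelled with 1-pyrenesulfonyl chloride before chromatography can give three excimer peaks of identical doubly labelled mass, unlike the linear polyamines. In that assay one must find them with histamine alone, resolve the last from cadaverine, and add their areas.

For derivatives to appear as separate peaks, however, they must exist before the separation ends. Here the reagent coil follows the column. Histamine travels through the column unlabelled, and whatever it then forms reaches the detector together. One integration window is appropriate, and I recommend proceeding with the automatic analysis and the three bottles per sauce as proposed.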